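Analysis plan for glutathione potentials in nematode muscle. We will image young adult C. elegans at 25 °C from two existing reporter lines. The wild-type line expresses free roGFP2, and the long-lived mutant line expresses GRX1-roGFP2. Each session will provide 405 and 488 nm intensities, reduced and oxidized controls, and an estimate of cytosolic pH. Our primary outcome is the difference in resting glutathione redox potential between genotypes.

Each construct will receive its own midpoint. An N-terminal glutaredoxin can lower the midpoint of roGFP2 by roughly 10 mV, because fusion alters the protein even though catalysis alters no equilibrium. A shared value would make the mutant appear more oxidizing by that amount, mimicking a genotype effect.

Since evidence for the shift is limited, we will titrate both purified proteins in parallel, allowing 2–3 hours in degassed reduced/oxidized DTT at pH 7.0 (reference −323 mV). Any reproducible gap will be retained. If purification fails, we will use −278 mV for free roGFP2 and −290 mV for the fusion.

Background-corrected ratios will be converted by OxD = (R − Rred)/[k(Rox − R) + (R − Rred)], with k the oxidized/reduced intensity at 488 nm. Worms and proteins will be calibrated separately. We will fit midpoints and calculate potentials with E = E°′ + 12.85 ln[OxD/(1 − OxD)] − 59.16(pH − 7), flagging OxD outside 0.1–0.9.

We will report both midpoints and pH, and carry midpoint uncertainty into the comparison. Small differences will need confirmation with one construct in both genotypes, where the offset cancels.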